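Calcium indicators are meant to reveal when neurons fire. In the mouse dentate gyrus, part of the brain's memory circuitry, strong expression of slow, sensitive indicators also makes neurons more excitable, possibly by buffering calcium, and can bring seizures weeks later. A sensor installed in a living cell can become a participant in what it records.

Consider a choice facing a pharmacology lab.

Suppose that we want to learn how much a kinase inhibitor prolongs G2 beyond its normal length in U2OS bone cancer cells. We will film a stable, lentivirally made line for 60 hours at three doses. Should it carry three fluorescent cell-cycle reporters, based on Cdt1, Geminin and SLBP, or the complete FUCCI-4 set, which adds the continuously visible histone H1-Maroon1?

The fourth colour, like the calcium sensor, binds something the cell needs for its work, and so could change that work. Here it joins the packaging of chromosomes that must be copied and separated. The analogy cannot predict the direction, but limited evidence in U2OS points to slower proliferation, for reasons still unproven. The drug would then be judged against already hindered cells.

Choose three colours. They distinguish G1, S and G2, while the histone reports mitotic condensation. Delete H1-Maroon1 from its plasmid before packaging, and check the finished line's growth against its parent. At the sorter, pass over Geminin-low cells shining brightest for both Cdt1 and SLBP, since these apparent G1 cells are often resting or senescent. Collect G1 cells with modest Cdt1 and moderate SLBP.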